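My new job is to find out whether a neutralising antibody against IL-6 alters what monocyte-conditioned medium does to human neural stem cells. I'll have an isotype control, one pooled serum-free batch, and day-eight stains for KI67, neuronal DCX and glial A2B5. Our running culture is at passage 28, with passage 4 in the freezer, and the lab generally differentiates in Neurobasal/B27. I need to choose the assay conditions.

Nonspecific antibody effects are the obvious objection, and the isotype control takes care of those.

What I keep coming back to is that a blocking experiment needs a response to block, separately for every outcome. A cell's repertoire varies with its medium and its time in culture. If one response is missing before I add the inhibitor, the inhibitor will seem irrelevant to it, however well the other readouts behave.

Suppose I took what's to hand. Neurobasal/B27 can leave DCX and A2B5 unmoved by conditioned medium even as KI67 goes down. If the antibody restored KI67, I'd have a tidy story in which IL-6 controls division and has nothing to do with fate, without ever having tested fate. Changing only the medium wouldn't be enough, because passage 28 cells may have lost the glial response. I might then call the effect specific to neurons. I couldn't have deduced either problem from the recipes. Neither has an explanation, and both come from a single line, so I should confirm the settings in ours.

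I'll thaw the passage 4 cells and finish before passage 10. My starting base will be KnockOut DMEM/F-12 with 2% B27, with the lab's usual one beside it for the first run. Both get the pooled batch at 5%, 12.5% and 25% for eight days, with identically incubated cell-free medium at each dose and a known inducer in spare wells. The antibody goes in only when I have a base and dose at which DCX and A2B5 reproducibly rise.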